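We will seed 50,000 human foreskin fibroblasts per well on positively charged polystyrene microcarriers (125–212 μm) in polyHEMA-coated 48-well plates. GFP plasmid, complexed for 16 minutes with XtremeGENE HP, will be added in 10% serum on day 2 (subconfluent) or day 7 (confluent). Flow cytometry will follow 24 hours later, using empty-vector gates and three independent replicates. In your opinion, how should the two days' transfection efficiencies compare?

The main difference between the two days is how many cells are dividing. Reagent–DNA complexes enter by endocytosis, but the plasmid must then reach the nucleus, which happens most readily when the nuclear envelope breaks down at mitosis. Subconfluent foreskin fibroblasts cycle roughly once a day, so many will divide during the 24-hour window. These cells are strongly contact-inhibited, and at confluence most will be resting in G0/G1. Crowding, accumulated matrix and any bead clumping will also restrict access to the cell surface, and a fixed plasmid dose will be shared among more cells. All of these effects favour the earlier day.

One possible opposing effect is that the charged beads have more bare surface on day 2 and might capture complexes before they reach cells. To reverse the comparison, this would have to remove much of the dose. However, the complexes are normally formed with a net positive charge, and the beads will have been coated with serum proteins for two days, so strong selective capture is unlikely. It should not outweigh the difference in proliferation.

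The remaining design supports a fair comparison. PolyHEMA prevents attachment to the well, so the cells analysed will have grown on the carriers. Complexation time, serum concentration and the interval before measurement are the same on both days, and the reagent is compatible with serum. Empty-vector gates set on each day will accommodate changes in autofluorescence as the cultures mature. Three independent replicates should reveal a large difference, although they will estimate its size only loosely. The percentage of live cells that are GFP-positive is the appropriate measure, because total cell numbers will differ.

I expect transfection efficiency to be clearly higher on day 2 than on day 7, perhaps severalfold as a rough estimate, with the exact gap depending on how completely the confluent cells have stopped dividing.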